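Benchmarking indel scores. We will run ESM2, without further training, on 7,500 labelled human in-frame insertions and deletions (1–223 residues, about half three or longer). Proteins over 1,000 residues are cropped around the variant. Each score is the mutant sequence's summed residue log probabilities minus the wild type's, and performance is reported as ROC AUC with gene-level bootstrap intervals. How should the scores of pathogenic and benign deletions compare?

I start from where this kind of score works best, which is substitutions. There, mutant and wild type have the same number of positions, so the sums largely cancel and what remains reflects how well the new residue fits. Deletions lack that property. Every log probability is negative, so removing a residue removes a penalty and raises the score, whether or not the protein tolerates the loss.

The score is thus a bonus for the missing residues plus the change in fit of those that remain. To matter, the bonus has to rival the disruption around the junction. I would roughly estimate a few tenths of a log unit per residue with unmasked scoring, and one to two with masking. For one or two residues lost from a conserved domain, disruption can easily win. For tens of residues, the bonus reaches several to tens of units or more, while there is still only one junction. With half the variants at three residues or longer and a tail to 223, I cannot treat this as negligible. Benign deletions in poorly predicted regions also gain a bonus, which helps separation, but long deletions are more often pathogenic, which works against it.

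The sum also collects changes far from the variant. A small probability shift at an already improbable residue makes a large logarithmic change, adding noise across hundreds of positions. Cropping adds more if the two windows end at different residues. Bootstrapping will not remove these effects.

I therefore expect pathogenic deletions to score lower mainly among the short variants. With increasing length, scores will tend upward, and many long pathogenic deletions will look as tolerated as benign ones or more so, depressing the pooled AUC. I would compare only residues shared by both sequences, using matched crop boundaries, and try summing probabilities to damp the noise. I would report AUC by deletion length, separately from insertions, beside a length-only baseline.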